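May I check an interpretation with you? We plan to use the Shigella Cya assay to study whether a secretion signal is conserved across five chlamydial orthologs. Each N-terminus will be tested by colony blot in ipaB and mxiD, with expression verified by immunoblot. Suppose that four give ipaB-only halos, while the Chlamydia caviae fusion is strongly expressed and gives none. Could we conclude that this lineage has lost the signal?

Your whole evolutionary claim would hang on the one sample in which nothing was seen. When an assay proves presence more reliably than absence, a gap in detection can pass for a biological difference, and successes with related samples don't exclude that.

The four halos would establish four signals. The fifth colony would leave the question open, because well-expressed fusions can lack a halo and still be secreted in liquid culture. What causes this is unknown, so you can't tell from the sequence whether yours is one. You might report a loss where the signal is conserved.

Grow that fusion in both strains to exponential phase, alongside a positive ortholog and a non-secreted fusion. Blot the pellets and roughly 25-fold concentrated supernatants for Cya. Check that IpaD appears in the ipaB supernatant and that cAMP receptor protein stays in the pellets.

Strong expression matters at this stage, as a tiny portion of a plentiful protein can give a visible band after concentration. Compare volume-corrected secreted fractions. A clear share from ipaB alone means that the signal is retained. Nothing, or just a trace, means no signal in this fusion, and you should then recheck the annotated start codon before proposing a loss.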